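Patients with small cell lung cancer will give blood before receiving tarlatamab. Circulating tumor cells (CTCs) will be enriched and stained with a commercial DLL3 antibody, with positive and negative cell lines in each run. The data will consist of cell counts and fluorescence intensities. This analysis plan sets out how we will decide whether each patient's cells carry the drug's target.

Most analysts would divide positive CTCs by all CTCs and, if the controls passed, interpret zero as no target. However, some diagnostic antibodies recognize DLL3's cytoplasmic tail, which splicing can apparently change in a tumor that remains responsive. How often this happens is unknown, and cell lines give no warning.

We will therefore first compare our antibody's epitope with tarlatamab's extracellular site, preferring a matched antibody validated with our fixation. We will enrich by blood cell depletion, include DLL3-only cells lacking leukocyte markers, and set background from healthy donors. The provisional 25% cutoff will be revalidated for our antibody.

If a tail antibody leaves abundant CTCs unstained, the entry will read "cytoplasmic epitope not detected." We will then stain a second, unpermeabilized pretreatment aliquot for the extracellular domain and sequence the tail-encoding region from reserved RNA alongside a positively staining control.

Extracellular signal plus altered splicing will favor a false negative. Absence of both signals with little transcript will favor low expression. This follow-up is clinically unvalidated. Although low scores are generally unfavorable, staining alone will exclude nobody.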